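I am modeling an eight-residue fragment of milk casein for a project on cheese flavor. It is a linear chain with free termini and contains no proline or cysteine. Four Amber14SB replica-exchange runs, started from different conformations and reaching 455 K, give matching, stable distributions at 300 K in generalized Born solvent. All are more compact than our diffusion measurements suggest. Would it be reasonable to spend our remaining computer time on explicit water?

Simulated size distributions arise from the model's energies and from whichever barriers the chain manages to cross. In a small head-to-tail ring, closure can force neighboring ψ angles to flip together, letting repeated runs agree while all are stuck. Your fragment is linear, so its torsions can turn individually, and stable agreement from different starts is reasonable evidence of convergence. Go ahead with explicit water. Keep Amber14SB, discard the equilibration period, estimate the hydrodynamic radius from the 300 K frames, and compare it with the value from diffusion.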